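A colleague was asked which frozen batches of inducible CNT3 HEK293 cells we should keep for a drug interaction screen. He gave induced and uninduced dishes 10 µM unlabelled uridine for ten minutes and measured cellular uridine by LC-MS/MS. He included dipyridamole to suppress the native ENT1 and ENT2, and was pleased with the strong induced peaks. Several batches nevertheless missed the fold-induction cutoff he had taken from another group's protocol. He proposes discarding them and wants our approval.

Do not discard anything yet. The decision rests on a ratio that dipyridamole can depress in perfectly good cells. With unlabelled uridine, it can roughly double the induced signal while raising the control nearly fourfold. Strong peaks therefore offer little reassurance. The instrument also detects endogenous uridine, which may be trapped when exit is blocked, although that mechanism is unproven.

First settle the assay on a batch known to work. Measure induced and uninduced dishes without inhibitor, with 50 nM nitrobenzylthioinosine (NBMPR), and with 5 µM dipyridamole. Give each treatment substrate-free blanks, and look for a rise that would suggest retention. Select the treatment with the highest induced/uninduced ratio, leaving blanks unsubtracted so that the denominator stays stable. Expect NBMPR to do well and no inhibitor to come close, but confirm this in our cells.

Then set the cutoff from our own known-good batches under that treatment and retest the rejected ones. If the screen will use gemcitabine, compare inhibitors again, since dipyridamole may give the best ratio with that substrate.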